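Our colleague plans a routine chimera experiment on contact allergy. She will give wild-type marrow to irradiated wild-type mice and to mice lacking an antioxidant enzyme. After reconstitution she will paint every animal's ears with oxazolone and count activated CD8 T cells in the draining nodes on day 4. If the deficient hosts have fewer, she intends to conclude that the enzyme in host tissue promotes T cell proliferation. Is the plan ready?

The plan needs more controls, because a node gains T cells by recruitment as well as division, and a chimera can have a defect absent from the intact knockout.

The known example involves inducible nitric oxide synthase and subcutaneous viral infection. Irradiated deficient mice given wild-type marrow fail to trap lymphocytes in draining nodes and have very low specific CD8 counts on day 4. Intact knockouts have roughly double the wild-type number. Whether her enzyme and a skin sensitiser would behave similarly isn't established, but her present design would not reveal it.

She should add vehicle-only mice to both chimera groups and run unirradiated mice of both genotypes. Hosts should be irradiated together and share one marrow preparation. From the same nodes in every animal, she should count total cells as well as responders, then compare the painted-to-vehicle ratio of totals between hosts.

With comparable swelling and an effect in the same direction as in intact knockouts, reading the counts as expansion is reasonable. With clearly weaker swelling, she should call the host contribution unresolved. I recommend approval once these groups are added.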